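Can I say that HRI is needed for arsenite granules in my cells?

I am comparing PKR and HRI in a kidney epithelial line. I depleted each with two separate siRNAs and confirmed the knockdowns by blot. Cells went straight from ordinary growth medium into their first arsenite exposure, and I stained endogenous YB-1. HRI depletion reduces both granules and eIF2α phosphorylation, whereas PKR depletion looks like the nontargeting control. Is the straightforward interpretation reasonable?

Yes. Extra caution is needed when cells have seen certain drugs or a recent stress. An hour of 5 μM C16, for instance, can block granules despite normal eIF2α phosphorylation, and it resembles actinomycin D in displacing nuclear HuR and TIA-1 to the cytoplasm. Such experiments call for measuring HuR localization.

You lowered the kinases with siRNA and used no drug pretreatment or earlier challenge. Phosphorylation also fell along with the granules, as the pathway predicts. Quantify both across independent cultures and report that efficient arsenite-induced assembly requires HRI in your line.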